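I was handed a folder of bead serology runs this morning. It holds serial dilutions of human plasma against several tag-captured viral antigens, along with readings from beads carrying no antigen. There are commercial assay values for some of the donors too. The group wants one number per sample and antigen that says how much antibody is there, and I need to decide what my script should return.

Most people would fit a sigmoid to each series, report EC50 and ignore the flat upper points as saturated. That works if every plasma climbs to the same ceiling, but I have no grounds to assume so. Plateaus on beads can differ a thousandfold or more, and EC50 is blind to vertical scale. I would be flattering the low curves.

So my first output will be an overlay with no normalization. If the tops coincide, I can keep EC50. If they fan out, I need to retain height. I will subtract the no-antigen readings and integrate signal against log dilution between fixed limits. I will also take log(antigen / no-antigen signal) at 1/100, since a point near a sample's own top can still separate it from other samples.

I don't know how widely this behavior holds across platforms, so Spearman correlations with the commercial values will decide, together with plots to reveal compression among strong donors. If the single point does as well as the area, I will return that and label it semiquantitative.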